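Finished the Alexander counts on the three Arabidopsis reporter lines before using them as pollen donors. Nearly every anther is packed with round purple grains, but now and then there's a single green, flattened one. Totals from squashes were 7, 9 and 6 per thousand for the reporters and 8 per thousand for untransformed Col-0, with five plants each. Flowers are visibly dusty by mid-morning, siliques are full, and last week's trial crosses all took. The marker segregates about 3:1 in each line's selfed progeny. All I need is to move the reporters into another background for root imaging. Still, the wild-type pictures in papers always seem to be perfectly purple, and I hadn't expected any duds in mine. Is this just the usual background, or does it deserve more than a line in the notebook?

That's the usual background, and a line in the notebook is all it deserves. Your reporters have 0.6 to 0.9% aborted grains and Col-0 has 0.8%, so they are indistinguishable. Healthy wild-type plants always lose the odd grain, and a published picture shows one well-chosen anther, in which a single collapsed grain is easily hidden among the purple ones.

The problem worth screening for in T-DNA lines is a chromosomal rearrangement, such as a reciprocal translocation, which typically aborts something approaching half the pollen in heterozygous plants and leaves gaps in the siliques. You have nothing like that. Alexander stain only shows that a grain contains cytoplasm, but your successful crosses show that the pollen works, and the 3:1 ratios fit a single insertion locus transmitted normally. I'd write "Pollen abortion below 1% in all three reporters and Col-0, five plants each, fertility normal" and go ahead without further tests.

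For the crosses, emasculate the largest unopened buds on the recipient and pollinate once the stigmas look fuzzy, usually the next day, using freshly opened donor flowers at mid-morning. Five or so crosses per line should give plenty of seed. Leave a couple of emasculated buds unpollinated as a check on selfing, and collect the siliques as they yellow, at around two to three weeks, before they shatter.

Since the reporter comes in through the pollen, any F1 seedling carrying it is a true cross. Donors whose selfed progeny segregate 3:1 are hemizygous, so expect only half their F1 to inherit it, and sow accordingly. If the new background is a mutant, keep reporter-positive wild-type siblings from the F2 as your imaging controls, and grow the seedlings for imaging without selection, which can affect root growth even in resistant plants.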